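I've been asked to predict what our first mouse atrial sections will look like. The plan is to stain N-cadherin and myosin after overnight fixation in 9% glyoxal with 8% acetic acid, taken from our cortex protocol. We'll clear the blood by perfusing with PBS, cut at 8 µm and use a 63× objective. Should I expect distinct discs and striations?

Red-cell autofluorescence would be most people's first thought, but the PBS perfusion should deal with that. What bothers me is that all our confidence comes from a different organ. A recipe can be dependable where it was developed and still contain something that another tissue tolerates badly.

I couldn't deduce the outcome, since the cause is unknown, but in mouse heart this mixture gives faint discs, no sarcomere staining and shrunken, brittle muscle. The evidence is slight, and I should confirm it for atria. Still, I expect poor pictures that we might misread as disorganised myocardium.

I'll recommend starting with plain 3% glyoxal: 3.75 mL of 40% stock in 46.25 mL of PBS, perfused and then left overnight at 4°C. I won't settle for less acid, because even 0.8% drops N-cadherin contrast about sixfold. I'll check intensity profiles and an eosin section, and leave both acid and ethanol out unless testing them individually shows a benefit.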